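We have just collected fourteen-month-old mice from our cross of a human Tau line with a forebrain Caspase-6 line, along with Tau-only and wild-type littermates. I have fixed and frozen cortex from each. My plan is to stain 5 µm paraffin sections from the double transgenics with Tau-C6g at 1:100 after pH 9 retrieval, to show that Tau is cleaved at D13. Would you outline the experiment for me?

Make a denaturing western your readout, because those staining conditions also label wild-type brain, which has no Tau-C6g epitope.

1. Prepare a standard from 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours.
2. Run it with undigested Tau and 20 µg of cortex lysate per mouse, then probe with Tau-C6g.
3. Accept a Tau-sized band only if wild-type cortex and undigested Tau lack it.
4. Call negatives inconclusive. This lightly tested assay can detect the standard while missing cleaved Tau from brain.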